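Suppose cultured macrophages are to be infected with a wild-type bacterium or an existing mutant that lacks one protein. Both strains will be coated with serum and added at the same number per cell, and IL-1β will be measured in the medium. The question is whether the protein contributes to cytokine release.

Start from what the cells contain: live load = bacteria added × fraction ingested × fraction surviving. Equal dosing fixes only the first factor. Unprimed, PMA-differentiated THP-1 cells ingest one streptolysin O-deficient Group A Streptococcus much more readily than its parent. Serum opsonization increases that mutant's uptake again and nearly closes its IL-1β deficit, so a serum-only comparison can miss a contributing protein.

It follows that each strain needs load and IL-1β measured both with and without serum. Kill external bacteria with antibiotics, then wash, lyse and plate the cells, once early and once at cytokine harvest.

Release need not follow load, however. LPS-primed mouse macrophages release just as much IL-1β when uptake of unopsonized Group A Streptococcus is blocked. Unequal loads therefore call for an intervention. Either compare cytochalasin D with vehicle for both strains in both serum conditions, confirming the block by plating, or adjust inocula until loads match. A fall under the block, or a gap that shifts on matching, supports a role for uptake.

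Run all four combinations, and let the colony counts decide whether to add that intervention.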